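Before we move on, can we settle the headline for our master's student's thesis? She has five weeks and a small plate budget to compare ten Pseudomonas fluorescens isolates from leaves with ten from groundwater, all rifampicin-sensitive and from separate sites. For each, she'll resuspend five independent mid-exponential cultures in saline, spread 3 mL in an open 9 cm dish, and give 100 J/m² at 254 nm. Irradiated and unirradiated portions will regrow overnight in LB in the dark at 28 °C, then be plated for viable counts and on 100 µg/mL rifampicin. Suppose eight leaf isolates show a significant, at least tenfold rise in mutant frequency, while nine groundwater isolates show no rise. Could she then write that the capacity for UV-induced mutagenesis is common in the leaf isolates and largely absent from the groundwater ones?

The headline depends on whether no rise means that an isolate cannot mutate in response to UV. Separate sites and five independent cultures deal reasonably with clonality and jackpots. Saline avoids the UV absorption of broth, darkness prevents photoreactivation, and overnight growth allows resistance to be expressed. All the isolates start rifampicin-sensitive, and rpoB should be a usable target in both groups. I would believe the eight positives.

The dose troubles me more. An exposure of 100 J/m² is workable for fairly tolerant, repair-proficient bacteria, but pseudomonads can be much more sensitive. Leaf isolates have lived in sunlight and groundwater isolates have not, so the same dose may kill very different fractions of the two groups. Because she counts viable cells only after regrowth, she could miss that entirely, as a few survivors can produce a turbid culture.

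Would heavy killing actually hide mutagenesis? Assume, for illustration, 3 × 10⁸ cells per dish and one induced resistant mutant per million survivors. At 10% survival, about 30 mutants enter the LB. At 0.01% survival, the expected number is 0.03, so nearly every culture receives none, despite identical mutability per survivor. Regrowth cannot amplify mutants that are absent, and she would recover roughly the spontaneous frequency. Five replicates would mostly repeat the same false negative.

I don't know that the groundwater isolates will die that heavily, but the risk follows the very grouping she wants to compare, and her design cannot exclude it. So I am confident that this result alone would not support the headline. It would show only that induced mutants were detected mainly in leaf isolates after 100 J/m².

She should spend the first week measuring survival immediately after a few doses, such as 10, 30 and 100 J/m², using spotted dilutions to save plates. She can then run the mutation assay at doses giving comparable survival, around 10%, and ample survivors for each isolate. If the groundwater isolates still show no rise, she can write that headline.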